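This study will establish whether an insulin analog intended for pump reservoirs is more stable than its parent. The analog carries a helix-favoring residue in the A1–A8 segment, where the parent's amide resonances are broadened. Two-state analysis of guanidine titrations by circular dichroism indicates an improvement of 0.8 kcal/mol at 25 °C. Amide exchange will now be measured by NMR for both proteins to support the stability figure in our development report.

**Expectation.** We will design for nearly unchanged core exchange. The substituted segment appears labile, and ordering it can shift ellipticity curves without appreciably stabilizing the last structure to open. The roughly fourfold slowing implied by CD will serve as a probable upper bound.

**Acquisition.** A pilot will establish the parent's core half-life. Both proteins will share a timetable of two-dimensional spectra concentrated between 0.25 and 3 times that value, with several later checks. Target rate precision is 5%. Initial one-dimensional spectra will capture fast amides around the substitution, where greater effects are anticipated.

**Calculation.** Protection factors will be k_intrinsic/k_observed. Under EX2 conditions, the global gain will be RT ln(PF_analog/PF_parent), restricted to the most protected core amides. Remaining sites will be tabulated separately.

**Interpretation.** Support for our expectation is narrow, and CD can be accurate for changes in stable helices. We will therefore match solution conditions and assess dimerization before attributing a shortfall to segmental stabilization. Linewidths, chemical shifts and proteolysis will test that attribution. Fibrillation will be assayed regardless, since a small global gain can accompany useful protection.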